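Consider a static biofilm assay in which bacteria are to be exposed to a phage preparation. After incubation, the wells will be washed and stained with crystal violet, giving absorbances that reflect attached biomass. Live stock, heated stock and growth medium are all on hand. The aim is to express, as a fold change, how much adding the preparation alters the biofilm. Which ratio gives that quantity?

The customary ratio, live over heated, assumes that heated stock does nothing, yet it may increase biofilm. Let U be the blank-corrected mean after adding an equal volume of plain medium. Live stock gives P = aU, and heated stock gives H = bU. We want a, but P/H = a/b. Any b above one shrinks stimulation and magnifies removal, and b > a > 1 turns a gain into an apparent loss. Laboratories' findings on b differ, so estimate yours in three independent experiments. Report a = P/U as the preparation's effect, and b = H/U separately.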